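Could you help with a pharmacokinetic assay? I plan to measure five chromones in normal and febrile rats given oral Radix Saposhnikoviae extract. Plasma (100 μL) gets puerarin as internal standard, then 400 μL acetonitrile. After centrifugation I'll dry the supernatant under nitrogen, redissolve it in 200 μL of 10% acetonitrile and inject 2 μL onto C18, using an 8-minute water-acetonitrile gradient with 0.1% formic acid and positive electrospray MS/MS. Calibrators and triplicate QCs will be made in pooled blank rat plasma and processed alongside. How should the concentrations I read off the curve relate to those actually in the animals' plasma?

Your calibrators are made in plasma and go through the same preparation as the samples, so the twofold dilution and any consistent extraction losses are built into the curve. Puerarin, added at the start, corrects for variation in transfer, reconstitution and injection.

The thing to think through is ionisation. Acetonitrile removes protein but leaves salts and phospholipids, which can alter the electrospray response of anything eluting with them. To bias your results, however, that effect has to differ between samples and calibrators. If a chromone's signal is suppressed by 20% in both, you still read the correct concentration.

Could individual rats, particularly febrile ones, differ enough from the pool? Fever changes acute-phase proteins, which you largely precipitate, and shifts plasma lipids somewhat. But you inject only 1% of the extract, equivalent to about 1 μL of plasma, which is a light load. On a C18 gradient, salts leave near the solvent front and phospholipids come off at high acetonitrile, while puerarin and these moderately polar chromones should elute between the two. A modest change in material that mostly elutes elsewhere is unlikely to move the analyte-to-standard ratios much. The usual matrix-factor measurement during validation, using individual blank lots including febrile plasma, will document this.

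The concentrations you read off the curve should therefore match the total plasma concentrations, bound plus free, of the five chromones in both normal and febrile rats. Within the calibrated range, expect ordinary assay error of roughly 15% or less, or 20% at the lower limit of quantification, with no further correction for recovery, dilution or suppression.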